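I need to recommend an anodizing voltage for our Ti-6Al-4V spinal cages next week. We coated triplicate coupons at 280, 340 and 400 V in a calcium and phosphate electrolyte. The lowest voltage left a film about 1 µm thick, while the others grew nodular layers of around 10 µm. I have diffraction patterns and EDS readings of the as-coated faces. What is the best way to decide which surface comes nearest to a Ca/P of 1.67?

A quick ranking of those readings could reward a calcium-poor film and reject real hydroxyapatite. Face-on ratios from rough coatings can run up to about 0.5 above section values, by a different amount for each coating. On your thinnest film, the beam also blends the layers.

Cut the coupons perpendicular to the surface, embed them in conductive resin, grind, and finish with diamond and colloidal silica. Verify that the outer edge is intact. Acquire a metal-to-resin line scan on each of the three coupons per voltage, at 12 kV and 5,000–10,000×. Use three points per micrometer, or ten for the thin film.

Work inward from where calcium and phosphorus fall into the resin, averaging the outermost 2 µm while avoiding voids and inner oxide. Use 0.5 µm for the thin film, accepting some mixing. Divide mean calcium by mean phosphorus atomic percent for each scan, then compare the voltages by mean and spread.

This approach has little validation, so see whether your diffraction patterns agree. Include the face-on values, as polishing may leach calcium salts.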